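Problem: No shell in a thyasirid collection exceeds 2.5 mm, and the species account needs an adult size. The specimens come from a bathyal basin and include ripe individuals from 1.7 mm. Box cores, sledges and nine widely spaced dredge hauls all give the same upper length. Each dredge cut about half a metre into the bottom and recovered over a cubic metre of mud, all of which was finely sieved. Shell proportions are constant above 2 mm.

The usual practice is to take the largest shells as full-grown, which can mislead when shallow or small samples miss deeply buried, scarce or patchy larger animals. Even ripe specimens may still be growing. Here, however, the dredges dug deeply, processed large volumes at many sites and found the same ceiling, so that sampling gap is absent. Shape has also stopped changing. Describe the species as minute and base its diagnosis on the largest shells. Report "shell to 2.5 mm, ripe from 1.7 mm," and list the gear used.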